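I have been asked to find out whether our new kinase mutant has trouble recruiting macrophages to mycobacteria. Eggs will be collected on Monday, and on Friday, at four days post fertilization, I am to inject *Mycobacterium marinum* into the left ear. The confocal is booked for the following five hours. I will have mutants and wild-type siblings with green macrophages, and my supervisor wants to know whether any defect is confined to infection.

The natural first move is to trace the otic vesicle and count what it contains. But Friday's larvae will have macrophages gathering around it, and I would miss those.

I therefore need broad stacks of infected and mock-injected siblings first. If many recruits are outside, I'll try an interior count plus a separate count in a band covering the excess over mocks. That sum isn't validated, so I'll freeze the width before comparing genotypes and see whether other widths change the verdict. Each genotype needs its own mocks for resident cells and needle damage.

Thursday injections, counted inside after four hours, are a workable fallback.

For specificity, I'll check macrophage numbers and attraction to leukotriene B4, though normal results would only argue against scarce or generally immobile cells. I also need tail amputations in uninfected three-day mutants and siblings, scored at four hours. My claim will cover only those stimuli.

I'll keep Friday, add the mocks and image well beyond the ear.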